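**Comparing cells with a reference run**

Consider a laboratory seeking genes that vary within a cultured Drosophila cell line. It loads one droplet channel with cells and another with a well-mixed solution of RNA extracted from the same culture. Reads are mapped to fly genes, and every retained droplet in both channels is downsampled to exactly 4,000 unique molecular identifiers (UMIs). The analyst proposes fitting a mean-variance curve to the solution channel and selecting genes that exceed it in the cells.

The proposal is sound. A fitted curve overstates droplet noise when its input carries extra variation. ERCC spike-ins may scatter more than native transcripts, intact cells differ biologically, and unequal droplet totals add spread of their own. In those circumstances, the remedy is to leave out spike-ins and derive a Poisson baseline from each droplet's endogenous total.

Here the curve comes from native transcripts in one uniform solution, all at identical depth. None of the three sources of inflation enters the fit, so it measures the technical noise that the analyst intends.

Proceed in the ordinary way. Calculate each gene's mean count μ and variance in the solution channel, and fit variance = μ + φμ². Divide each gene's variance among cells by the curve's prediction at its cellular mean, then select large ratios, using simulations from the fitted model to control false discoveries.

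Expect φ to be near zero. Not every laboratory finds such nearly Poisson behaviour, so plot the control points and confirm the fit. Extracted RNA also bypasses cell lysis, so important candidates deserve independent confirmation.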